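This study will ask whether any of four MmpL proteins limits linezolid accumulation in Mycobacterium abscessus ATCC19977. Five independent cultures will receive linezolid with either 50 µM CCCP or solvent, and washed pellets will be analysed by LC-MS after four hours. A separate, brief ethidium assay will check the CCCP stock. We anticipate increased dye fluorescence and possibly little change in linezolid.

A quick verdict of "no proton-driven efflux" could wrongly eliminate a relevant protein, because MmpL depletion can raise linezolid where CCCP raises only ethidium. We will therefore report a flat result as "no detectable CCCP effect" and repeat the dye control under the drug assay's conditions.

Each candidate will undergo 18–24 hours of CRISPR interference, followed by linezolid measurement against undepleted cells. An increase reversed by the guide-resistant operon, but not a similarly expressed, predicted inactive version, will indicate restricted accumulation without proving transport. All four candidates will advance regardless of the CCCP result.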